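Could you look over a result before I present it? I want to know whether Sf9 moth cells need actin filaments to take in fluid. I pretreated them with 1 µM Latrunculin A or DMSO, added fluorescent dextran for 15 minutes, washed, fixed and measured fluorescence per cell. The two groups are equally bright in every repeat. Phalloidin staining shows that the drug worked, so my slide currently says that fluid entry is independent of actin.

That slide could dismiss a large entry defect. Brightness reflects entry minus exit, and some cells expel about 40% of their dextran within five minutes. Latrunculin can inhibit both processes, so better retention can conceal a halving of entry. Sf9 timing needs its own check.

Repeat with individually timed 1-minute pulses of 1–2 mg/mL dextran, keeping total drug exposure constant. Separately, load untreated cells, wash, and chase in drug or DMSO, sampling densely for five minutes. Lower early uptake together with slower loss would mean that both directions are inhibited.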